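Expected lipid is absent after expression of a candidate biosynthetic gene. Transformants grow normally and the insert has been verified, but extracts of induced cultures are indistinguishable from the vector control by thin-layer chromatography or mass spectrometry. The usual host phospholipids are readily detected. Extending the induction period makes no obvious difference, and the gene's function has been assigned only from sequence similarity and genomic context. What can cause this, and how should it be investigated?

The likeliest cause is a lack of active protein, which insert verification does not exclude. Check the possibilities in this order:

1. The protein may be absent or insoluble. Confirm that the host suits the promoter, and blot soluble and pellet fractions. Try 18°C with less inducer or a solubility tag.
2. A precursor or partner may be missing. Feed the predicted substrate and coexpress neighbouring genes. GH3-like ligases can be active yet make nothing detectable in cells, so assay these in lysate with ATP, magnesium, the amino acid and detergent-dispersed fatty acid, trying palmitate alongside any predicted hydroxy acid.
3. The product may be lost or undetected, even when phospholipids are visible. Spike a related standard before extraction, and examine the medium and aqueous phase in both ion modes.
4. The annotation may be wrong. Search untargeted data for other products or intermediates.

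If these fail, use a host closer to the source organism, or delete and complement the native gene.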